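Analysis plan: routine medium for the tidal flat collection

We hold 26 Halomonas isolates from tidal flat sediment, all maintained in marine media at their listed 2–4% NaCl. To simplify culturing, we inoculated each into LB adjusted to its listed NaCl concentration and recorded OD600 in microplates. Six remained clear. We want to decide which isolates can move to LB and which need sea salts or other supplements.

The six failures will be retested at higher NaCl before any supplement is tried. Salt requirements depend on the base medium and are often higher in LB, so matching the listed concentration overcounts strains needing special media. We expect most such failures to grow with extra NaCl alone.

1. All isolates will be tested in 10 g tryptone, 5 g yeast extract and 80 g total NaCl per litre, with a 20 g NaCl version as the fallback.
2. Precultures will use the test medium, alongside viability controls in the original medium, at 28 °C or 37 °C, whichever is nearer the isolation temperature. Failure will be scored only after 14 days from frozen stock.
3. Replicate curves will run from OD600 0.05 to stationary phase, with separate blanks for each formulation.
4. We will choose salt levels using maximum OD600 and the slope of ln(OD600) over at least two hours of exponential growth, confirming rescues by subculture.

Isolates failing at listed, 2% and 8% NaCl will stay in their original medium. We will report a mineral requirement only if adding that mineral restores growth.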